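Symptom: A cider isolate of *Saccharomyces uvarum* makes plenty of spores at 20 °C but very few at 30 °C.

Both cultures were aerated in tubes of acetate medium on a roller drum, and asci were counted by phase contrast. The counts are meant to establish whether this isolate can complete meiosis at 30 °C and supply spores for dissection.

Low counts like these can arise when cells are sporulated in liquid near their upper temperature limit. For cold-tolerant *S. uvarum*, 30 °C is already hot. A strain that barely sporulates in tubes there may form asci in most cells on agar, so the tubes cannot establish that meiosis is impossible.

Retest on plates before reducing the temperature. Grow three colonies separately overnight in 5 mL YPD at 25 °C, pellet gently, and take each up in 450 µL sterile water. Plate 150 µL portions on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Hold plates at 20 °C and 30 °C for ten days. Scrape cells into water and make two counts of at least 200, recording complete tetrads separately. Dissect about 24 tetrads from each temperature to see whether the spores live.

The benefit is documented for very few strains, so run tubes alongside and choose by tetrad yield. Do not expect agar to extend this species' range to 37 °C.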